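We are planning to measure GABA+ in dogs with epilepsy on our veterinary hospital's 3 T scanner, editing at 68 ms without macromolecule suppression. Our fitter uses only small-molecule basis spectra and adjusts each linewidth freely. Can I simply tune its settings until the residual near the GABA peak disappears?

That could select the poorer model. In human brain spectra, a freely widening GABA peak can swallow the adjacent 3.2 ppm feature, erasing the residual while tracking grey matter fraction, an accuracy proxy, less well. Treat this as a risk in dogs.

Include a two-proton macromolecule Gaussian at 3.0 ppm, with 14 Hz full width at half maximum, and report it summed with GABA. Then view the fitted components on your mean canine spectrum. Choose settings that keep the peak off 3.2 ppm and the baseline out of the peak, trying a width cap or stiffer baseline as needed.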